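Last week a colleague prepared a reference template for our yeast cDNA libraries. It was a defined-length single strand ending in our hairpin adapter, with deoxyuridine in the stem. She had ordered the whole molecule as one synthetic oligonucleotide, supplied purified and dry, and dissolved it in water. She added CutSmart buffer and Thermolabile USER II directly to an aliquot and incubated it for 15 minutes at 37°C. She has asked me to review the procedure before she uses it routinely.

How well a hairpin opens depends on the mixture in which it meets the enzyme. In a heat-inactivated reaction containing T4 DNA ligase and PEG, Thermolabile USER II cleaves only around a tenth of the ligated product. Such samples need a silica column and fresh buffer first, and good cutting of free adapter does not excuse them from it. The responsible component is unknown.

Her template, however, was synthesized in one piece and dissolved in water. It has never been in a ligation reaction, so there is nothing from one to remove. Adding buffer and enzyme directly was correct, and a column beforehand would merely discard some of her material. The stem is also the better location for the deoxyuridine.

She should continue with the same procedure. For routine confirmation, she can load equal treated and untreated amounts on a denaturing gel and measure the intact band, taking cleaved fraction = 1 − (treated intensity / untreated intensity). That number will describe her reference template in clean buffer, which is what she needs here.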